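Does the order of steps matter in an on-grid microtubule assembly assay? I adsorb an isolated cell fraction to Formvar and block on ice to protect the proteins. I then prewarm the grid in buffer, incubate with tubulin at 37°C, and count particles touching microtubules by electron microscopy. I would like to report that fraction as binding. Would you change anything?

Yes, replace the buffer prewarm with a second block: 10% goat serum plus protease inhibitors (1:100), for 15 minutes at 37°C. Rinse briefly before the tubulin. Microtubules can adhere to warmed Formvar that was only blocked cold, so some of your contacts may be coincidences, and buffer cannot mask the adhesive sites. Support for this fix is mainly qualitative, so verify it without sample. Unblocked film should show microtubules, while doubly blocked film should show hardly any. Then redo your counts, using equally blocked beads of similar size as the baseline.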